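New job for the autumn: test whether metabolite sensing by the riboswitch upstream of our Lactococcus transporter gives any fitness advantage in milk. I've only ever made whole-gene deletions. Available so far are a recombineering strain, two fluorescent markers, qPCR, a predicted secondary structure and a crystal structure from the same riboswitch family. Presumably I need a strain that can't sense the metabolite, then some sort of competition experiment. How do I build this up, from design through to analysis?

Use point mutations, since deleting the riboswitch also disrupts expression.

1. Map conserved ligand contacts from the crystal structure onto your RNA. Choose two separate substitutions that preserve folding, and confirm lost binding by in-line probing.
2. Recombineer each at the native locus, sequence, and make a repaired control.
3. Measure transporter RNA by RT-qPCR with and without metabolite. Mutants may lock on or off, so ideally build both types.
4. Compete marked mutant and wild type 1:1 in milk, with and without added metabolite. Run six replicates, swapping markers in half, and dilute 1:100 daily for five days.
5. Disperse curd with citrate and count by fluorescence or marker qPCR. The slope of ln(mutant/wild type) against generations gives the selection coefficient.

Also alternate metabolite levels, since sensing may only pay when supply fluctuates.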